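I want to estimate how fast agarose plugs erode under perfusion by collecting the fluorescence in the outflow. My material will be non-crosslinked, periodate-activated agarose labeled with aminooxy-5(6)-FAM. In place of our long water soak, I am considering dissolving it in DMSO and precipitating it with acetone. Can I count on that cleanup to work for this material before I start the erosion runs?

Yes. For this dye and agarose, the full procedure leaves no detectable mobile dye, and the product still gels. Occasionally changed water can leave unbound FAM for weeks, and you would mistake its escape for erosion.

Rinse with water, acetone and DMSO, dissolve in DMSO for 90 minutes, and precipitate with acetone. Rinse and soak overnight in acetone, rinse with water and acetone, and dry for two days in darkness.

Then photobleach spots in a recast plug under perfusion medium. Start your runs when they stay dark and a free-dye control recovers.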